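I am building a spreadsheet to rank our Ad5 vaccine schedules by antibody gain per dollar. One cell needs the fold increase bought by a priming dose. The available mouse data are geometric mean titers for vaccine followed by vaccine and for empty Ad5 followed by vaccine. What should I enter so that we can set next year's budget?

Enter the two-dose titer divided by the titer after buffer and then vaccine, which requires a run including that arm. If previous Ad5 multiplies the single-dose response by k, your available ratio equals the true gain divided by k. Mice usually respond less well after Ad5 exposure, so k falls below one and priming looks too valuable. Halving the control's response doubles the apparent gain. Labs differ, and antibodies occasionally rise, so measure k yourself as vector-first divided by buffer-first, separately for antibodies, T cells and any protection readout.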